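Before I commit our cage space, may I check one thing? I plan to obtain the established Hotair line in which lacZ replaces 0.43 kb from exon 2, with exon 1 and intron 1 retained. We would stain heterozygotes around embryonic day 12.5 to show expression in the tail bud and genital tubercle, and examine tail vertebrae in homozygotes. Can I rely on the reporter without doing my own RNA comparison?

You are obtaining the very allele that is known to work, and using it at the stage and in the tissues where it matches Hotair RNA. So yes, you can rely on it without validating it again.

That confidence comes from its staining record. The skeletal phenotype would not have been enough, since the near-complete 2.3 kb replacement from exon 1 changes the tail vertebrae in the same way and still fails as a reporter. Both could be listed as "Hotair lacZ knockout," which makes getting the right animals the most important part of your plan.

1. Read the supplier's allele description before ordering. It should identify the established exon 2 line and give the breakpoints you describe.
2. Genotype the arrivals with the assay for that allele, as you would for any imported stock.
3. Set up timed matings between heterozygotes and wild-type mice. Collect at about day 12.5, saving yolk sacs for genotyping.
4. Fix briefly and stain whole litters with X-gal. The wild-type siblings give you a background control at no extra cost.
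5. Photograph the heterozygotes. Expect blue in the tail bud and genital tubercle, and read it as Hotair expression. The major adult organs do not stain, so spare tissue from retired breeders is no test of the line.
6. Intercross heterozygotes separately, and compare the tail skeletons of homozygotes with those of wild-type littermates.

A pilot would become necessary if you changed the breakpoints, junction or cassette, or carried the design to another gene. You would then have an unvalidated reporter, to be stained beside wild-type littermates and a proven lacZ line and compared with endogenous RNA at the same stage. Your plan involves none of those changes, so commit the cages and use the line as proposed.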